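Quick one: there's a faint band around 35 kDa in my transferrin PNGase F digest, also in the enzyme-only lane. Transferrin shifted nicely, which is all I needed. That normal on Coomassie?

Yes, that's normal. The band is PNGase F itself, which runs at about 35 kDa, and a standard digest often contains enough to show faintly on Coomassie. Seeing it in the enzyme-only lane confirms that it came from the enzyme stock. It's well clear of transferrin at roughly 75 to 80 kDa, so your shift stands and there's nothing to repeat. If the gel goes into a figure, keep the enzyme-only lane in and label the band as PNGase F.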